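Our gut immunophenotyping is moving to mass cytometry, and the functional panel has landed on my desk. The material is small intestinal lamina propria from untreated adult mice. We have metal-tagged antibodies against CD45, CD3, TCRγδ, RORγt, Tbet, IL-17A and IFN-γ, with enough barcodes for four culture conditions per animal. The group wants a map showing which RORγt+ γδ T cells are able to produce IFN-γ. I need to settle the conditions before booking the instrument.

A cytokine channel records only what a cell was induced to make before fixation, whether the antibody carries a metal or a dye. These cells make hardly any IFN-γ with PMA/ionomycin alone, and IL-23 priming reveals more producers than IL-12 does. The extra cells mostly make IL-17A too, so IL-12 would thin out the double-positive region of my map, and no clustering could restore it.

My main barcode will therefore go to cells held in complete medium at 37°C with mouse IL-23 (40 ng/mL) for 3 hours, with secretion unblocked. Next come PMA (50 ng/mL), ionomycin (750 ng/mL) and monensin as GolgiStop (1 µL/mL) for a further 3.5 hours.

The other barcodes will cover monensin alone, PMA/ionomycin with monensin, and the full schedule with IL-12 (20 ng/mL) replacing IL-23. That last condition matters because the preference for IL-23 rests on little data.

Within live RORγt+ γδ events, I will take the IFN-γ+ percentage, subtract the monensin-only value, and show IL-17A+ and IL-17A− producers separately, labelled with the stimulus.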